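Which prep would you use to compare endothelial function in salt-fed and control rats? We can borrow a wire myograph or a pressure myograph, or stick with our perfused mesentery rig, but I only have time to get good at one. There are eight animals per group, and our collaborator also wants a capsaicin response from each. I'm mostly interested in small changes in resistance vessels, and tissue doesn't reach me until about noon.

I'd use the wire myograph, assuming it has two or four channels. It is quicker to learn than pressure myography, and running several resistance arteries at once gives you duplicates and a separate capsaicin ring within an afternoon. With only eight rats per group, being able to lose a vessel without losing the animal matters.

Collect the mesentery into cold Krebs and mount 2 mm segments of third-order artery on 40 µm wires, using the same branch order throughout. Normalise to 90% of the circumference at 100 mmHg, equilibrate for 30 minutes and check viability with high potassium. Titrate phenylephrine to about 70% of each ring's maximum, since unequal tone can easily create or hide a small difference. Run acetylcholine from 1 nM to 10 µM, then repeat after 30 minutes with 100 µM L-NAME and 10 µM indomethacin, because endothelium-dependent hyperpolarisation can mask a loss of NO. Finish with nitroprusside to check smooth muscle sensitivity. Allow about five hours.

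Give 1 µM capsaicin once, to its own precontracted ring or at the very end, since it desensitises the nerves and the CGRP it releases may suppress endothelial NO production for hours. Ask your collaborator beforehand whether they need a full curve, and clean the chamber with ethanol afterwards.

Practise on four or five spare rats until you routinely get over 80% relaxation to acetylcholine. In the study itself, don't exclude rings for poor relaxation, as that could discard your effect. Alternate the groups across days, work blind if possible, and average duplicates to compare pEC50 and maximum response per rat.

The pressure myograph is better if your real question is myogenic tone, flow-mediated dilation or remodelling, but expect only one or two vessels a day. Your perfused rig is the fallback if you can't get consistent rings in time, or if only a single-channel myograph is available. It gives good acetylcholine and capsaicin responses from the whole bed, though you get just one attempt per rat.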